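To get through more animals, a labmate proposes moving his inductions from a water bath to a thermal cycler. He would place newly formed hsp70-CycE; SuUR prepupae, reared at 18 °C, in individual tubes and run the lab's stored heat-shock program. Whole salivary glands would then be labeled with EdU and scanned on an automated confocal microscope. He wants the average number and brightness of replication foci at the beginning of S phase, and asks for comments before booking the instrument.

The stored program is the first thing to change if it holds the usual 37 °C. In salivary glands of this genotype, that temperature makes S-phase entry ragged, with full labeling delayed until roughly two to three hours. A precise block will not cure a spread that arises in the cells. An early scan would include many blank nuclei, and a late one would average beginners with nuclei well under way.

A 35 °C pulse brings the first nuclei in by 70 minutes and all of them by 90, and it works in newly formed prepupae as well as late larvae. Patchy recovery from a transcriptional shutdown could explain the difference, though other heat stress could too.

He should proceed as follows.

1. Collect prepupae as they form, and set some aside unheated as stage-matched controls.
2. Put a fine probe in a spare tube to verify that its interior reaches 35 °C promptly. Turn off the heated lid, which could overheat the animals.
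3. Run 30 minutes at 35 °C, staggering batches so that dissection can keep pace.
4. Move the tubes to room temperature and start the clock.
5. Dissect at 70 minutes for the first entrants and at 90 minutes for complete labeling.
6. Label for 7–10 minutes in 4 µM EdU and fix immediately.
7. Confirm these times on the first cycler run, since a new device may warm the animals differently. The unheated glands should be incompletely labeled.
8. Have the analysis classify replication patterns before averaging. Complete labeling does not prove synchrony, and some differences in stage persist even with this pulse.

He should keep the whole series early, because after about three hours induced S phases can no longer be picked out. The plan can go ahead with a new 35 °C program and collections at 70 and 90 minutes.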